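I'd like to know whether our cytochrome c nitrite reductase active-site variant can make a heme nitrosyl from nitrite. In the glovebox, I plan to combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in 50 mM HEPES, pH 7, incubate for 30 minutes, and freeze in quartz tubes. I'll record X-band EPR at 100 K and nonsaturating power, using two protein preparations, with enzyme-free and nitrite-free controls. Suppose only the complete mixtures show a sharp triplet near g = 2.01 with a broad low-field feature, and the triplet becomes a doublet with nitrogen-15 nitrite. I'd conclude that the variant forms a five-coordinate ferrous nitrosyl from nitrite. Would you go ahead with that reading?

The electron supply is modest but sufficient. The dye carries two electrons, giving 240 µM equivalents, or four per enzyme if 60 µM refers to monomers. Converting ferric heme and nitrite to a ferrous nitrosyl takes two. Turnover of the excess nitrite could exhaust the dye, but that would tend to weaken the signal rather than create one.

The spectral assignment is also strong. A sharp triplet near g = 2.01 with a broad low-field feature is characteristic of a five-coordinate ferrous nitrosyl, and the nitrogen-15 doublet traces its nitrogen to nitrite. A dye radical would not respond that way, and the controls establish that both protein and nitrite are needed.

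Does the conclusion depend on how much of the enzyme is converted? Once the dye runs down, any NO that leaves the heme is no longer replaced, and a slow variant may not have finished reacting in 30 minutes. The sample could well be only partly nitrosylated. That would matter if you wanted a stoichiometry, a comparison of yields between variants, or an interpretation of a blank spectrum. Your claim is only that the species forms, and neither its g values nor its nitrogen splitting depend on full occupancy. Even a modest fraction of 60 µM gives a readable triplet.

Could the signal come from something other than the variant acting on nitrite? The dye is a mild reductant and very little nitrite is protonated at pH 7, so NO formation away from the heme should be slight. Nitrite is the only NO source added, and agreement between two preparations makes an accident of one purification unlikely. The spectrum will not say which heme carries the NO or whether the species lies on the catalytic cycle, but you claim neither.

I would go ahead as planned. If only the complete mixtures show the triplet, and nitrogen-15 turns it into a doublet, conclude that the variant forms a five-coordinate ferrous nitrosyl from nitrite under these conditions.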